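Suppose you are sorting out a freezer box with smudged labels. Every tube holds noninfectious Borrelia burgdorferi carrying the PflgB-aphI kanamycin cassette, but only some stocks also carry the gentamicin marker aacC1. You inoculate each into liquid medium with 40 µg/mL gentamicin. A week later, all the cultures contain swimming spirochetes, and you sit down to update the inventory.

Recording them all as doubly marked could put the wrong strains into circulation. That kanamycin cassette can by itself make cells about four times more tolerant of gentamicin, so stopping them takes around 80 µg/mL.

First titrate gentamicin against a trusted stock of the aphI-only parent, because the figure may differ in your background. Choose at least 80 µg/mL, enough to stop that parent while a known aacC1 strain grows freely. Retest your unknowns beside both, and confirm aacC1 by PCR before you write any labels.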